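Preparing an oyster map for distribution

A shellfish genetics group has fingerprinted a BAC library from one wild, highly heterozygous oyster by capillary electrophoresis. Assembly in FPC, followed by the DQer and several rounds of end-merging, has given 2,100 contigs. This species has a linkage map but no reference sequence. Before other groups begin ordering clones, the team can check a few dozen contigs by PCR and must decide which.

Most of the assays should go to contigs still rich in questionable (Q) clones. Divide each contig's Q count by its clone count, sort downward, and start above about 20% or twice the map average, ignoring tiny contigs with one Q clone. Add contigs with linkage conflicts.

Testing only the last merges would overlook false joins made during the first, stringent assembly. Such joins share many bands, and since the DQer simply retries at stricter cutoffs, it can leave them intact. Holding together at 1e-60 is no proof of soundness either.

Assay mapped single-copy markers on several clones from each part of a candidate. Two or more clones on one linkage group and two or more on another establish a chimera. Distant clusters within a group also need attention. A lone dissenter calls only for removal or a corrected marker assignment. Separate confirmed chimeras by rebuilding or, failing that, manually.

This ranking has had mixed success across laboratories. Assay some random low-Q contigs and late merges too, and broaden the search if they fail comparably often.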